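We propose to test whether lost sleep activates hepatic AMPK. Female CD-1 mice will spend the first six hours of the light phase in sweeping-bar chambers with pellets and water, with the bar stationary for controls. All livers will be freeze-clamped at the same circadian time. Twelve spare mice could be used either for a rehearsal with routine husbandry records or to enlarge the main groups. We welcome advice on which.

Most reviewers will ask about the liver's daily rhythm, but your common collection time answers that. My concern is that the treatment imposes work, while the readout is a fuel gauge. Offering two groups the same provisions doesn't leave them equally provisioned if one spends more or feeds differently, and a gauge responds whatever the reason for the gap.

Your mice must keep stepping over the bar. If they fail to eat enough to cover this, AMPK phosphorylation could rise and be attributed to lost sleep. If they overeat, a real activation could be hidden.

Sleep deprivation can be confounded with energy balance in just this way. Young male mice handled over the same hours can lose around 5% of body weight despite free food. Reports are inconsistent, with feeding flat in some hands and more than doubled in others, so females in your chambers need their own check.

I would therefore choose the rehearsal, and specify its records. Weigh every mouse at the intended collection hour on two baseline days and after the session, and calculate change from her own mean. Measure food eaten, less spillage, with the bar moving and still. Should intake rise, equalise it or withhold pellets from both groups, and examine the weights regardless, since bigger meals may still fall short. Should weight drop, pair-feeding alone won't reproduce the deficit. Budget for a third group, with the bar still, water available and food removed, adjusting the fast to give the same loss and recording sleep in case hunger keeps them up.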